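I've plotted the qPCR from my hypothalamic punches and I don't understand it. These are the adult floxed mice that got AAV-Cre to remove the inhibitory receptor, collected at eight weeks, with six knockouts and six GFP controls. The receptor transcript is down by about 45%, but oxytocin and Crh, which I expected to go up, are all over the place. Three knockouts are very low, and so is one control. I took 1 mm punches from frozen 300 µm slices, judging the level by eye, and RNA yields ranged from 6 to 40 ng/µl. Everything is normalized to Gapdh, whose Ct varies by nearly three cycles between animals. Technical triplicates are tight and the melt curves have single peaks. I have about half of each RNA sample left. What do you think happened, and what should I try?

Most likely your punches caught different amounts of the PVH. Oxytocin and Crh are concentrated in a tiny region, so one slice off can lose most of the signal, and the low control points that way. The yield and Gapdh spread suggest uneven input or degradation too, while your triplicates and melts suggest the PCR itself is fine. A 45% receptor drop is plausible with untransduced cells in the punch.

The other real possibility is that prolonged disinhibition has killed neurons in some knockouts, which would also lower the receptor transcript. If you deleted GABA-A γ2, adult PVH neurons can be dying by eight weeks. Three low animals versus one can't distinguish these explanations.

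First, plot the peptides against yield and Gapdh Ct, and check RNA integrity. Then remake cDNA from equal inputs, around 50 ng, normalizing to Hprt and Ppia as well. Measure Sim1 and Avp for PVH content, Cre or GFP for targeting, and Gfap and Aif1 for gliosis. Low Sim1 with little viral transcript and normal glial markers suggests a missed punch, whereas low Sim1 with raised glial markers suggests damage. Normal Sim1 with low peptides suggests real regulation. Apply any exclusions blind to group.

Punches can't prove cell loss, so do Nissl neuron counts, cleaved caspase-3 staining and RNAscope on sections from a few more mice at three and eight weeks, including Cre-injected wild types to check for vector toxicity. If cells are dying, collect RNA before that begins. For future punches, use GFP to guide you and photograph each slice afterward.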